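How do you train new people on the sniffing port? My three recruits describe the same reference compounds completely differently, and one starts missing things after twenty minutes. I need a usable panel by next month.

A month is enough if you train them to detect odors consistently and use a shared vocabulary. Different descriptions are normal, and so is fading after twenty minutes. Limit everyone to 15 minute stints, splitting longer runs between people and swapping segments on repeat injections.

- In week one, present 10 to 15 relevant standards on smelling strips, agree on a descriptor for each, and quiz blind daily. Check for specific anosmias, which are common for beta-ionone.
- In week two, move to the port with a mixture comfortably above threshold. Record time, descriptor and intensity on a simple three point scale.
- In week three, add dilutions, blanks and real samples, keeping the chromatogram hidden.
- In week four, qualify them on blind triplicates. A reasonable target is 80% detection with few false alarms.

If your recruit still misses things, have them start fresh at minute twenty. Improvement points to fatigue or dryness, so check the humidified air and lengthen breaks. Missing the same compounds suggests low sensitivity to them, while everyone missing late compounds suggests a cold transfer line.

Ban fragrance on test days and coffee, food and smoking for an hour beforehand. Use voice recording so noses stay at the port. If descriptions still differ at the deadline, match responses by retention index and count odors detected repeatedly by at least two people.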